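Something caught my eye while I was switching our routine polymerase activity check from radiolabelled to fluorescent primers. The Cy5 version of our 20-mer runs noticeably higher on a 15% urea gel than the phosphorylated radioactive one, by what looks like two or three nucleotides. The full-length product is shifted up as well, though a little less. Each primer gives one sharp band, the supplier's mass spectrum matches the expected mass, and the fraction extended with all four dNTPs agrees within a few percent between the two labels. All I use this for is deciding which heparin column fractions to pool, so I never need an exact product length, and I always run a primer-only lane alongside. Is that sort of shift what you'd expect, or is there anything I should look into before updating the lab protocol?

Yes, that shift is what you'd expect. Cy5 adds a bulky, hydrophobic group, and the usual form carries a positive charge, so the primer runs more slowly than its phosphorylated equivalent. An apparent two or three extra nucleotides on a 20-mer is ordinary, and the shift shrinks for longer products because the dye makes up less of the molecule.

With single sharp bands, the correct mass and matching extension, there is nothing more to investigate. Go ahead and update the protocol, noting that Cy5 primer and products run slightly high and should be read against the Cy5 primer-only lane.

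It's worth specifying a formamide and EDTA loading buffer without xylene cyanol or bromophenol blue, since both can show up in the Cy5 channel. Orange G is a good substitute, or you can run the blue dyes in a spare lane. Store the primer in aliquots at −20 °C away from light, and record scanner settings that keep the primer band below saturation so that your heparin fractions compare fairly.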